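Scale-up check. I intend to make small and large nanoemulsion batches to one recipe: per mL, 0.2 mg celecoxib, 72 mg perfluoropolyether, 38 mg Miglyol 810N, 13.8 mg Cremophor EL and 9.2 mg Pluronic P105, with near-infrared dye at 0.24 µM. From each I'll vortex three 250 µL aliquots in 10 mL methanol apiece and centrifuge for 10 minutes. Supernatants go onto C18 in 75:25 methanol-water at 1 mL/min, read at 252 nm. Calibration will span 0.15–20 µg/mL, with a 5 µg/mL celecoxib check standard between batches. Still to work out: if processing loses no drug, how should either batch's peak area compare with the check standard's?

Each 250 µL aliquot contains 50 µg of celecoxib. Methanol breaks the emulsion and readily dissolves the drug, while the dense, insoluble perfluoropolyether spins down. In about 10.25 mL total, that gives 4.9 µg/mL, comfortably within the calibration range.

Could the much more abundant excipients add to the peak? They would have to both absorb appreciably at 252 nm and elute with celecoxib, a conjugated aromatic compound being read near its maximum. The perfluoropolyether has no relevant chromophore and is removed anyway. Miglyol is saturated triglyceride, practically transparent there and much more strongly retained on C18. Pluronic is a polyether and is also practically transparent. Cremophor's esters and isolated double bonds absorb mainly below about 220 nm, and its weak residual absorbance is spread over many components with different retention times. The dye does have a chromophore, but dilutes to about 6 nM against 13 µM celecoxib, roughly 2,000-fold less. None of these should meaningfully inflate the area.

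Both batches share the same recipe and dilution, so batch size does not enter the calculation, and area will follow celecoxib concentration: 4.88 divided by 5 is about 0.98.

With no drug loss, both batches should give about 98% of the check standard's peak area, essentially matching it within ordinary pipetting and injection error.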